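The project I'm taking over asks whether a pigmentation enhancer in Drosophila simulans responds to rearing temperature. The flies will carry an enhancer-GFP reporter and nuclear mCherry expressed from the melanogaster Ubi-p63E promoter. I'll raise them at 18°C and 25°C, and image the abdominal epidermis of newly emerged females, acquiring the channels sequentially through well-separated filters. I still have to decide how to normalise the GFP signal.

Bleed-through is the usual fear with two colours, but sequential acquisition through those filters should take care of it. The tempting move is to divide green by red, which would use a reference that has itself been through the treatment. If a denominator responds to the treatment, its response appears, inverted, in the result.

Can I trust this one to hold still? In melanogaster females, MSL1 and MSL2 expressed from Ubi-p63E at 86Fb are more abundant at 18°C than at 25°C, whereas GAL4/UAS output generally falls with cooling. It isn't known whether transcription, translation or stability is responsible, so another protein in another species may or may not follow. If mCherry does rise, an unchanged GFP signal would seem repressed by cold, and a real induction could disappear.

I'll test the reference before dividing by it. That means blotting abdominal epidermis from newly emerged females at each temperature for mCherry, with a total-protein stain for loading and a twofold dilution series for scale. For each independent pair of rearings, I'll divide the corrected 18°C signal by the corrected 25°C signal. A confidence interval for the log ratio lying above zero would support an increase in the cold.

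Only if the ratio sits tightly around one will I normalise to mCherry across temperatures. Otherwise I'll use red just to locate nuclei, and report GFP per nucleus at fixed settings, calibrated against fluorescent beads each session.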